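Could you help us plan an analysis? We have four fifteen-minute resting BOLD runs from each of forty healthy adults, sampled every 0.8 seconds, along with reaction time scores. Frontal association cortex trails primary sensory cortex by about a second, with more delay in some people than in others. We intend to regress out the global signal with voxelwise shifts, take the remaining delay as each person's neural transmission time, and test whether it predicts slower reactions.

Fix the predictor first, or you may be relating reaction time to vascular differences. That second most likely reflects slower local hemodynamic responses, more than blood transit or neural transmission. Synchronous input gives similar lags, and each network's signal carries them, so your shifted regression is insufficient.

1. Before regression, filter to 0.01–0.1 Hz and upsample to 0.2 seconds. Map each person's best-correlating shifts against the gray matter mean within ±6 seconds.
2. Keep peaks above roughly 0.3, verified against an autocorrelation-adjusted null.
3. Other groups' findings are mixed, so check this explanation yourselves. Extract networks with spatial then temporal independent component analysis, and map lags against their own time courses. Correlate the centered network and global maps, then test Fisher-transformed values across participants. Add wide-field checkerboard runs if you can.
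4. If the maps agree, advance each voxel's series by its global lag, and recompute the delays before relating them to behavior.

Step 4 matters most, but it is approximate, and the global signal may contain neural timing. Treat any surviving association as tentative evidence about transmission.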